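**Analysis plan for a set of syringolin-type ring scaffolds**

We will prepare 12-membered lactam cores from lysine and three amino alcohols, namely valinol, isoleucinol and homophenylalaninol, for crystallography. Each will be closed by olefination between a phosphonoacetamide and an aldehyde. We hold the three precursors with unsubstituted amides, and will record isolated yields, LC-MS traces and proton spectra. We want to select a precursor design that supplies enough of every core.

Closure yields arise from competition between productive folding and attack on one hand, and side reactions on the other. A 2,4-dimethoxybenzyl (Dmb) group can favor folding, but on the central amide it neighbors the aldehyde and can abolish cyclization. Our primary design will therefore carry Dmb on the lysine ε-nitrogen.

We will reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde before phosphonoacetylation, amino alcohol coupling and periodinane oxidation. Every aldehyde will be added over two hours to zinc triflate, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, then stirred overnight at room temperature at about 5 mM.

Yield will be calculated as moles of isolated lactam divided by moles of starting alcohol. Only material with the monomer mass and a vinyl coupling near 15 Hz will count. Residual aldehyde and dimer will be reported separately.

Results will be grouped by Dmb position, because pooling could conceal opposite effects. Our existing precursors will serve as controls. Since the steric explanation has little direct support, we will also test one centrally substituted isomer on a small scale.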